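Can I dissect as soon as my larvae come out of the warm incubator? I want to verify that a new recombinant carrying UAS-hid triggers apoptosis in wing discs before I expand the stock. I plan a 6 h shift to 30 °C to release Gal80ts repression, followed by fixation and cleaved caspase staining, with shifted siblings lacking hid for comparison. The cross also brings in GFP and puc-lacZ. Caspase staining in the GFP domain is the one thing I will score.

Yes, you can. Immediate dissection causes trouble when people use puc-lacZ to map JNK activity. At the end of a 6 h pulse that reporter has hardly risen, whereas 6 h of recovery brings it up in dying and surviving cells. Lengthen the pulse to 16 h, with the same recovery, and it appears mainly in survivors. Anyone asking which cells activate JNK therefore has to compare schedules.

Your readout is cleaved caspase, which is already detectable when a 6 h hid pulse finishes. Having the reporter in the genotype doesn't change that, and the reason for its delay has no bearing on your check. You don't need a recovery period or a second pulse length.

Fix both genotypes straight away, stain them together, and image them with the same settings. Look for clear caspase staining in the GFP domain above the level in the siblings. If you see it, the recombinant triggers apoptosis, and you can go ahead and expand the stock.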